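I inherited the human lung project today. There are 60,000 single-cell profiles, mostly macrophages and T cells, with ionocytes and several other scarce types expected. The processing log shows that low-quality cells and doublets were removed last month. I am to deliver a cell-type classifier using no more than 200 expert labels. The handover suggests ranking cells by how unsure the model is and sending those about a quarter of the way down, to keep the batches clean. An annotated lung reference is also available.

The doublets are already gone, yet the handover still steers away from the top of the ranking for cleanliness. A quarter of the way down is the 75th percentile. On filtered data I should expect that band to teach the classifier less than random cells would, while the very top should teach it more.

Why would that be? Perhaps the scarce types and awkward boundaries sit in the tail that the band skips every round. A random draw at least lands there sometimes, and it spans the whole population. That explanation is untested, but my decision doesn't depend on it. I'll take the top.

First I need about 20 seed cells. I'll loop over the expected types, picking for each the unchosen cell with the strongest mean marker signal, and get those labeled. With only 200 labels, early coverage counts for a lot. Next I'll fit a random forest to about 20 principal components, since forests generally make better selections than logistic regression. Each unlabeled cell gets an entropy from its predicted probabilities, H = −Σ p log₂ p. The highest ten go to our expert, and then I refit and rescore. Eighteen rounds will use up the budget.

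To keep batches clean, I'll inspect the nominated cells and drop individual ones that show, for example, incompatible lineage markers with unusually high counts. I'll also log the types coming back. If ionocytes are missing from the seed, the forest could confidently call them something else and never ask about them.

I don't know how large the advantage will be here. On the reference, I'll run about ten train-test splits against random selection, with 200 labels each, and compare held-out balanced accuracy. Even a retreat to the 95th percentile would need that test first. If I find heavy leftover contamination or inconsistent expert calls, I can't assume the same strategy wins.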